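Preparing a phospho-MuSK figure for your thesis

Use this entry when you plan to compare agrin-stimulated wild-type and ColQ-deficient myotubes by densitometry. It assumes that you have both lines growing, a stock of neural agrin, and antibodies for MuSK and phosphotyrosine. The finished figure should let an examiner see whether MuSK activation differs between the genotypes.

1. Biotinylate intact, parallel dishes with a membrane-impermeable reagent, because ColQ-deficient myotubes have roughly 40% less surface MuSK despite normal totals. Omit agrin, which can drive internalization.
2. Lyse, capture with streptavidin and blot MuSK, normalizing to transferrin receptor to control loading.
3. Confirm equal total MuSK in the inputs, as the calculation assumes this.
4. Divide phospho/total by surface MuSK, both relative to wild type. Phospho/total alone looks normal without ColQ, whereas this per-surface index is substantially higher.
5. Plot ratio, surface level and index together, so that readers see both comparisons.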